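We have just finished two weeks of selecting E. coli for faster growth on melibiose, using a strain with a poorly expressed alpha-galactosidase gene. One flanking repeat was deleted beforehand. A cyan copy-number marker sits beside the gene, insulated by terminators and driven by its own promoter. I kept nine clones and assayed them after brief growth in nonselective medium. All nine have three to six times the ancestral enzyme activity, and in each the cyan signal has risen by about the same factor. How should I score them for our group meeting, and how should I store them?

Score all nine as supported amplifications. The marker causes trouble when expression rises and fluorescence stays at the ancestral level. Such clones are easily mistaken for promoter mutants, although a repeat-independent duplication may have copied the selected gene and left its neighbor out. Resolving that requires measuring the gene's own dosage. Your cyan signal rose in every clone, so you have none in that ambiguous class, and the usual reading holds.

For the meeting, tabulate the background-corrected fold increases in activity and cyan fluorescence, each normalized to cell density. Add a column dividing the first by the second. Ratios near one, as you describe, mean that extra copies are enough to explain the gain. Label the copy numbers as estimates from fluorescence. If you later want to state where the amplified segments end, you will need to sequence their junctions.

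For storage, grow the clones on melibiose and freeze them promptly. Start later experiments from those stocks, because tandem copies are readily lost during growth without selection.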